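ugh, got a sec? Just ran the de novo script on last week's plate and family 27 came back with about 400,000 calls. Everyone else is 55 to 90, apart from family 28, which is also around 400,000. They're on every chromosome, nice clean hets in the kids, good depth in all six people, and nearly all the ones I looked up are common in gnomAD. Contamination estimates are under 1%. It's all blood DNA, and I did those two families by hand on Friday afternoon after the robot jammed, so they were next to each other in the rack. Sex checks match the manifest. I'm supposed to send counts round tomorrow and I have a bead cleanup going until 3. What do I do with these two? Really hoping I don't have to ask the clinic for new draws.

This is almost certainly a sample swap between 27 and 28, and you shouldn't need new draws. Those common, clean hets are inherited variants being compared against the wrong parent. Since the sex checks pass, my bet is that the two fathers or the two mothers were exchanged. Swapped children are also possible if they're the same sex.

- Run somalier or KING on all six together, which should take minutes from the joint VCF. True parent and child pairs have kinship near 0.25 (somalier relatedness near 0.5) and almost no IBS0 sites.
- If each child matches one listed parent and one from the other family, swap those parents' IDs. If each matches the other couple, swap the children.
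- Rerun with the corrected pedigree, repeating any trio-based calling or refinement. Counts should drop to around 55 to 90.

If the matches don't resolve neatly, compare against the whole plate, then re-extract from leftover blood and check with a SNP or STR panel. Only ask for redraws if that fails.

Finish your cleanup, as this should fit in after 3. Log the correction, and hold Friday's DNA tubes and libraries until you know which labels are wrong. If it isn't settled by tomorrow, send the other counts and mark these two as pending a sample identity check.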